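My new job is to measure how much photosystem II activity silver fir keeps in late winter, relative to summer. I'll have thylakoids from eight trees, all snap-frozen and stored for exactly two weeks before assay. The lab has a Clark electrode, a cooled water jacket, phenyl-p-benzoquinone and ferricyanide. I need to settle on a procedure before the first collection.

Unequal freezer damage would be most people's first thought, but both seasons get the same freezing and storage time.

What gives me pause is that I want a rate of making, from an instrument that only sees what is left over. If the stimulus also sets off a reaction that uses the product, I'll read low, and a resting baseline won't warn me. If that reaction varies with season, even my ratio will be wrong.

Scots pine thylakoids behave this way. In air-saturated buffer they take up oxygen in the light despite both acceptors, enough to cut off the summer rise and invert the early-spring trace. Fir is another evergreen conifer, which is grounds for suspicion but no more. If it does likewise, I'd report too little activity surviving the winter.

I'll let paired aliquots from each season decide. Both get 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, and one runs in air. For its partner, I'll bubble nitrogen through the closed chamber to zero, add the thylakoids in darkness, and continue until the oxygen they introduce is gone, probably 8–10 seconds. Then I'll stop the gas, seal without bubbles and promptly illuminate for 60 seconds. Matching traces in both seasons would mean that air is adequate. Lower or reversed traces in air would indicate oxygen-dependent interference, in which case every sample gets purged before and just after addition, and I'll report early linear slopes and one-minute yields as net values.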